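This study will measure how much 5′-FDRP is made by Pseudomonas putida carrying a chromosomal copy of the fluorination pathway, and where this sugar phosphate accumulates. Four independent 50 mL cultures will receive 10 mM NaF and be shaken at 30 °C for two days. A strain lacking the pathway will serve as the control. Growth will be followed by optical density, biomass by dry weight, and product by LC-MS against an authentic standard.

Readings from such cultures reflect both synthesis and release. The product forms in the cytoplasm, where its charge prevents easy diffusion through an intact membrane. Fluoride, however, can damage some cells while the population keeps growing, and whatever escapes collects in the broth. We therefore expect mostly extracellular 5′-FDRP, which a pellet assay would miss.

We will collect medium, wash, and pellet before dosing and after 2, 24, and 48 hours. Calibration in spent medium will cover submicromolar concentrations, and spikes added before processing will give each fraction's recovery.

Each amount will equal concentration times volume divided by recovery, expressed per milliliter of culture. Production will be the sum of the three amounts divided by the corresponding dry weight. The extracellular share will be the medium amount divided by that sum. For unquantifiable pellets, we will substitute the quantification limit and report a minimum share.

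Density-normalized propidium iodide staining at 24 hours will compare NaF, equimolar NaCl, and unsupplemented cultures of both strains. Increased staining would show damage without excluding an exporter.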